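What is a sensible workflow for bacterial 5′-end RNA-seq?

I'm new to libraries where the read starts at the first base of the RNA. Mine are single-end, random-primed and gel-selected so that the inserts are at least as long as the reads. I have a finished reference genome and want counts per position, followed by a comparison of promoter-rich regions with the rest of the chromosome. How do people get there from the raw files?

Look for 3′ adapter first, including any custom primer tail. A gel cut sets no firm lower limit, and adapter can turn up in something like half the reads. Untrimmed end-to-end alignment loses most of these, shortchanging loci with short products.

Trim only the 3′ side, retain every insert's length, and align. Where reads remain unmapped, test successively shorter 5′ prefixes until one matches exactly. Use 14–16 nt as an initial minimum and check it with shuffled reads. You can omit rescue if adapter is scarce and nearly all reads map whole.

Count starting bases on each strand, sharing multimappers evenly. Keep full-length reads, short inserts with adapter, and other rescued prefixes apart, because they may represent different loci. For each length, enrichment is (reads in your regions / all mapped reads of that length) / (combined region length / genome length). Include non-promoter controls, and repeat with unique reads, demanding adapter for short ones.

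Short inserts might be abortive transcripts, but the evidence is thin. Very short matches are unreliable, and random priming also shortens inserts.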